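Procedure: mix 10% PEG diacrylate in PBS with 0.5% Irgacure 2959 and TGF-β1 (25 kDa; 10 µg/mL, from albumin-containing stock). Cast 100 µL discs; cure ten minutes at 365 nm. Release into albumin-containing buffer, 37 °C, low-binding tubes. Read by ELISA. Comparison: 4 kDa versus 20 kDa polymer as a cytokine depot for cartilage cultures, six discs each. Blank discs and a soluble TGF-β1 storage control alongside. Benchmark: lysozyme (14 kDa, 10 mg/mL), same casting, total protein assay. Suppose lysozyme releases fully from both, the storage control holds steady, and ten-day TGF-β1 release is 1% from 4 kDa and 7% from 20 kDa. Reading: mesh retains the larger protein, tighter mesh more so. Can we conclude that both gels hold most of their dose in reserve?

If your gels held an intact reserve, you would expect low release, lower from the tighter mesh, while a smaller protein escaped. But you would also see this if curing had damaged most of the TGF-β1 or bonded it to the network, since the ELISA counts only protein that gets out and remains recognisable.

Your storage control, albumin and low-binding tubes argue against loss in the buffer, and the blanks cover assay background. None of these tests what ten minutes of radical exposure does to the cytokine.

Lysozyme does undergo curing, but at a thousand times the mass concentration. You have roughly 22 mM initiator against 700 µM lysozyme or 0.4 µM TGF-β1, so side reactions consuming an unnoticeable share of the lysozyme could affect nearly all the cytokine. Acrylates and carrier albumin will compete for radicals, but protection is not assured, and growing chains can themselves attach to protein. A total protein assay also counts damaged molecules that an ELISA could miss.

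Could the sevenfold difference establish a mesh effect? At 10% polymer, the 4 kDa mixture contains about 50 mM acrylate and the 20 kDa mixture about 10 mM. The tighter gel thus also offers more opportunity for attachment, and either explanation predicts your ranking.

So you cannot yet conclude that the missing 93 to 99% is in reserve. Before using these as depots, run the same cure at your actual TGF-β1 and albumin concentrations with non-gelling PEG monoacrylate, matched to each acrylate concentration, and compare ELISA recovery with unilluminated aliquots. With no mesh present, poor recovery would point to loss during curing. Good recovery would make retention credible, and you should then confirm in a cell assay that the exposed cytokine is still active.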